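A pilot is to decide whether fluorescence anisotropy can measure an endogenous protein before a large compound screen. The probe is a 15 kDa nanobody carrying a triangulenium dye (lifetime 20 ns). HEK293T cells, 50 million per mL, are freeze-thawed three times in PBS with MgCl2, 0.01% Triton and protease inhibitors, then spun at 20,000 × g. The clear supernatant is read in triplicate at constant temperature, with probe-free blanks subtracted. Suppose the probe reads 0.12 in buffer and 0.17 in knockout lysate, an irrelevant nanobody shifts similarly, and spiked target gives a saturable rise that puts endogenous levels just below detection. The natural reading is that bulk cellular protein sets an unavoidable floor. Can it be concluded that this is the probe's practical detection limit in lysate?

The saturable response to spiked target shows that the probe works in lysate, so the issue is what raises its baseline. The knockout excludes the target, and the irrelevant nanobody argues against a cross-reaction at the binding site. Blanks account for autofluorescence and additive scatter, and temperature is fixed. None of these controls, however, identifies bulk protein as the cause.

Could protein do it through viscosity? Taking a limiting anisotropy near 0.38 and a 20 ns lifetime, a rise from 0.12 to 0.17 requires rotation to slow by about 75%. This cell density should yield roughly 5–10 mg/mL protein, which would raise viscosity by only a few percent. Binding is more plausible, since immobilising about a fifth of the probe would produce the whole shift. Quenching could contribute by shortening the lifetime, but that too would imply an interaction with something in the lysate.

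What is available to bind? Freeze-thawing releases ribosomes and other RNA-protein complexes, magnesium helps keep them intact, and nothing has been added to digest RNA. A 20,000 × g spin leaves most of them in the clear supernatant, together with small vesicles that 0.01% Triton will not reliably dissolve. Triangulenium dyes are typically flat cations with an affinity for nucleic acids, and nanobodies can carry basic patches. An irrelevant nanobody with the same label would therefore be expected to shift similarly.

Weak binding to soluble proteins remains possible, but RNA-rich particles are a strong candidate, and they are removable. With endogenous target only just below detection, freeing the probe and reducing background variation could change the verdict.

The practical limit therefore cannot yet be concluded. I would repeat the knockout baseline and spike titration with and without nuclease treatment followed by ultracentrifugation, checking by immunoblot that endogenous target stays in the supernatant, and decide on the screen from that result.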